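Dear Mara,

Anyone sequencing a positive blood culture would assume that removing human cells first must help. Yet the resulting DNA can rapidly disable the nanopores that read it, probably because contaminants are carried over. Extracting the broth directly, with a kit that removes inhibitors, gives cleaner material.

Parasitologists meet something similar in cat faeces. Substances that survive DNA extraction delay PCR and can hide an infection. Washing the faeces with chloroform and methanol beforehand reduces the interference. In both settings, the right molecules can be present while their company spoils the next step.

That brings me to your proposal.

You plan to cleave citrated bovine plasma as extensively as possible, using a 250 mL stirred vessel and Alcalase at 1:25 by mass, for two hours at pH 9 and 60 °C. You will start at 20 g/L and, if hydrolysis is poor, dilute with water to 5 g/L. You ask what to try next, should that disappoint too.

Your protein, like their DNA, enters a reaction with other material attached to the bargain. Digestion is the vulnerable step, as sequencing and PCR are for them, and the unwanted cargo is plasma's small solutes. Expect low cleavage, which you might wrongly accept as the proteins' limit. Even 5 g/L falls about a third short.

Clean the substrate next. A solvent wash suits faeces, but your interfering substances pass through a dialysis membrane. Salts are suspected, though the culprit is unidentified. Use a cutoff near 14 kDa and cold distilled water, replacing it until its conductivity stays around 1 µS/cm. Dialysis shifts the protein concentration, so measure it afresh before calculating dilutions and enzyme. Then run treated and untreated plasma at both loadings, expecting about 19% hydrolysis from the treated material at either.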